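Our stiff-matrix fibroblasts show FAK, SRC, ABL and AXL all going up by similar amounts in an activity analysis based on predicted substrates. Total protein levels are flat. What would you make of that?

I'd read that as one shared tyrosine phosphorylation signal, probably integrin-driven FAK/SRC activity. Predicted substrates can overlap heavily, so ABL and AXL may be passengers, although both can respond to stiffness. Flat protein levels argue against an abundance effect but can't identify the kinase.

1. Compare the sites driving each score, then rescore using unique or curated substrates. If too few remain, report the kinases together. If you used GPS 5.0 on high, check whether low separates them better, since its tyrosine kinase sets overlap more at stricter cutoffs.
2. Check FAK Y397, SRC Y419 (shared across the family), CRKL Y207 for ABL, and AXL Y702 in your data or by blot.
3. To establish dependence, inhibit FAK for an hour on both matrices, using about 1 µM PF-573228, and repeat those readouts. Follow up with asciminib for ABL or AXL knockdown if their markers rise. Avoid dasatinib, which hits both SRC and ABL.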